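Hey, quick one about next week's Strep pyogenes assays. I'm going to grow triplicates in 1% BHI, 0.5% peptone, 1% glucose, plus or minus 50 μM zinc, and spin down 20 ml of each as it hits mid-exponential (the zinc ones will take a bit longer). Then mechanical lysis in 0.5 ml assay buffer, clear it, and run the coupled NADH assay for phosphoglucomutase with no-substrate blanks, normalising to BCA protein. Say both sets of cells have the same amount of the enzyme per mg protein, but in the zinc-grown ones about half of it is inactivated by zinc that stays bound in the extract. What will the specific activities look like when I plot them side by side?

A misleading result with clean blanks would most plausibly arise in the coupled readout, because a blank without substrate generates no NADH and never tests that step.

Carried-over zinc could inhibit the coupling dehydrogenase and exaggerate the loss. However, roughly 20 μl of residual medium in 0.5 ml gives only 2 μM zinc before further dilution into the assay, and cellular zinc is largely bound. With coupling enzyme in excess, this is unlikely to become limiting.

Streptococcal NADH oxidase could also consume some of the product, unseen by the blank. To distort the ratio much, it would have to remove a substantial and unequal fraction in the two extracts. Matched protein loads and initial rates limit this, and an NADH spike would measure it.

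Reactivation in the buffer would shrink the difference, but the zinc is stipulated to stay bound, and there is little reason to expect otherwise without an added chelator.

The zinc-grown bar should therefore stand at about half the height of the control. BCA counts active and inactive enzyme alike, so normalisation preserves the loss while correcting for differences in cell yield and lysis. The plot alone will not distinguish half the enzyme being inactivated from half as much being present.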